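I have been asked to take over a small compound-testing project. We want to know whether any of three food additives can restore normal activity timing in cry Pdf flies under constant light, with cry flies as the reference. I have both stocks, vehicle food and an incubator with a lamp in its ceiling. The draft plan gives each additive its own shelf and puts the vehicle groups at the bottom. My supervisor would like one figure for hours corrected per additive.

A quick result could credit an additive with the effect of sitting near the lamp. These double mutants still sense light visually, and they can peak hours behind cry flies when it is dim but hours ahead when it is bright. My cry reference would look much the same on every shelf, so it would never warn me. Even with equal lighting, I can't assume that earlier means corrected.

My main job is therefore to cross treatment with intensity. I'll set up about 30, 300 and 1,000 lux, metered at the tubes, with roughly 30 flies per genotype and food at each. Vehicle groups will sit beside treated ones. Entrainment and temperature must match, and I'll log the lamp model and the irradiance if I can borrow a meter.

I'll record for nine days but read phase from each fly's fitted cosine on day two. After four or five cycles, there will be little mutant rhythm left to fit. I also need period and rhythmicity for every condition. I should be ready for over half the untreated mutants to score arrhythmic across days three to nine. They also run about two hours short, so an additive could move an early peak just by changing period.

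For each food and intensity, I'll take circular means and wrap the mutant-minus-control gap as ((gap + 12) mod 24) − 12. Bootstrapping flies will show whether the gap varies with light and whether an additive brings it closer to zero than vehicle does. Jumps near twelve hours will need intermediate light levels to resolve their direction. Then I'll repeat the series, since two or three hours could be ordinary variation between runs.

I have no evidence on how these additives interact with light, so my supervisor will get a figure for each intensity. I'll name an overall direction only if the sign is consistent, and I won't claim a repaired clock without examining PER cycling and localization.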